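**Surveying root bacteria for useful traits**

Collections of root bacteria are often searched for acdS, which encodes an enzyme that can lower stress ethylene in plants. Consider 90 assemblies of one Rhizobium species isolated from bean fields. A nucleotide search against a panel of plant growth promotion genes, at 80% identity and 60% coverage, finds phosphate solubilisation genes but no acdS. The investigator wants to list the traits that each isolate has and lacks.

Before entering "absent," show that the search can find acdS in this species. A panel may hold only a distant organism's copy, in which case even perfect assemblies can all fail the identity threshold.

1. Take the genome of a confirmed carrier of the same Rhizobium species and search it exactly as before. This is the decisive step, because a failure here voids the negatives.
2. Read the panel's records to see which organism supplied acdS.
3. Annotate every assembly and extract the candidate genes.
4. Align them to a confirmed same-species acdS, since related enzymes can receive the same label. Set thresholds using known carriers and non-carriers instead of merely relaxing them.

Record the trait as undetermined until then. Afterwards, give the count, methods, database version, thresholds and control results.

Other hits are no substitute for these steps. ABRicate with VFDB at the same cutoffs can find other virulence genes, and ail in Yersinia pseudotuberculosis, yet miss every Y. enterocolitica copy of ail. Whether an acdS panel behaves likewise must be checked with the control.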